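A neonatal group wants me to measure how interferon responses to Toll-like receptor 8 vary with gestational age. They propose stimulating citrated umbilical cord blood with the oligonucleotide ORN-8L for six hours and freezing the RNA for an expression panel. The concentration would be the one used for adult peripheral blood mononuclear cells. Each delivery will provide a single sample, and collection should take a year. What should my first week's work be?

My first job is to learn whether this stimulus gives interferon in this material. In healthy adult blood anticoagulated with acid-citrate-dextrose, six hours with ORN-8L brings up mainly inflammatory genes, and the interferon signature of isolated mononuclear cells is missing. Not every lab finds the same, and I can't assign the adult result to newborns. But if cord blood shares it, I could spend a year mistaking a feature of the assay for immune immaturity.

I'll start with two cord samples and one healthy adult, whose blood will anchor the controls. From each I'll prepare blood diluted 1:1 in RPMI and matched mononuclear cells. Every preparation will get medium alone, three concentrations of ORN-8L, and R848, a small molecule that induces interferon genes in adult citrated blood. R848 also activates receptor 7, so it can't answer the group's question by itself.

After six hours I'll run quantitative PCR for the interferon-stimulated genes IFIT1 and MX1 and the inflammatory gene IL1B. I'll judge the two programs independently, requiring a doubling over that donor's unstimulated well. A rise in IL1B can't stand in for interferon, and I'll test for endotoxin before blaming it on the oligonucleotide.

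Then the interferon genes decide things. If R848 doesn't raise them in the adult blood, the assay needs fixing, and recombinant IFN-α will tell me whether the cells can respond to interferon. If ORN-8L raises them in neither blood nor isolated cells, I'll examine the reagent, concentration and delivery. If it raises them in cord blood, collection can begin at a successful concentration.

If it raises them only in isolated cells while R848 works in blood, I'll propose trying cord mononuclear cells first. If the group needs intact blood, I'll pilot a later time point or another anticoagulant, and hold collection until a condition passes.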